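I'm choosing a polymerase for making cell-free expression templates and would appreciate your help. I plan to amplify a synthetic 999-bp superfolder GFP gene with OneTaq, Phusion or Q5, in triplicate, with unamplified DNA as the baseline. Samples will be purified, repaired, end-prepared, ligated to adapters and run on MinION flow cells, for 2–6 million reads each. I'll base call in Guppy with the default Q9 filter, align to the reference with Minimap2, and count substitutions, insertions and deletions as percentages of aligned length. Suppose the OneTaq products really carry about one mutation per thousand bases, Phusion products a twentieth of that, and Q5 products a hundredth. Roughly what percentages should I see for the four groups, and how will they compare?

Imagine the runs finish with millions of reads and tight triplicates, yet suggest that OneTaq is as faithful as Q5. Working backwards, the failure would lie in the counting step, where Minimap2 cannot distinguish a real mutation from a base-calling mistake.

Your true mutation rates are 0.1% for OneTaq, 0.005% for Phusion and 0.001% for Q5. A Q9 filter admits reads with up to about 13% estimated error, and typical passing reads have very roughly 3–6%, depending on chemistry and model. That is dozens of times the OneTaq signal and thousands of times the Q5 signal.

Could subtracting the unamplified baseline rescue it? The background would have to match between libraries to well within 0.1 percentage points to reveal OneTaq, and within 0.004 to separate Phusion from Q5. Flow cells and runs can readily differ by tenths of a point, and more reads won't remove those offsets. If your unamplified DNA was grown in E. coli, methylation could even make it read worse than the PCR products.

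I would therefore expect all four groups to show roughly the same total, around 3–6%, with substitutions, insertions and deletions each on the order of 1–2%. OneTaq's extra 0.1 point will probably be lost in run variation, and any ranking will be unreliable. To measure fidelity, use consensus sequencing, such as unique molecular identifiers attached after the test PCR, with duplex-level accuracy for Phusion versus Q5. For making templates, simply choose either of those two: your rates imply about 95% and 99% mutation-free copies, against roughly 37% with OneTaq.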